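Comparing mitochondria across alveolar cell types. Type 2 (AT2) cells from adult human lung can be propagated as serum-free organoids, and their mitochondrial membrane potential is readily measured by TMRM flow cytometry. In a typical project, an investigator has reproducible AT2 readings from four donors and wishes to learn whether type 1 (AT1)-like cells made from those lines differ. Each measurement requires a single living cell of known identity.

The usual differentiation pairs a LATS inhibitor with removal of Wnt activators and growth factors, but the resulting organoids can be so unhealthy and compact that dissociation injures their cells. Low TMRM fluorescence may then signify damage. Instead, supplement complete expansion medium with the inhibitor, for example 10 µM TRULI for seven days, which is sufficient to induce AGER. Monitor TrypLE digestion every four minutes, allowing as long as thirty. AT2 cells remain, and the AGER-positive cells are chiefly transitional. This readout needs local validation, so rewarm cells before loading and confirm an uncoupler response.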